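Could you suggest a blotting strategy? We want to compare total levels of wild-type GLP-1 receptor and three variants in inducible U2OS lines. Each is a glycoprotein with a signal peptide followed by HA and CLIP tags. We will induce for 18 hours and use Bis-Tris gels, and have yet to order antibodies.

Your variants may be processed to different extents, and a probe that favours one form will shortchange samples rich in another. Microscopists meet this when the dye DiI fills thin induced tubules poorly, undercounting protrusions mainly in one group.

Your best-matured receptor could similarly look scarcest. On M3 receptor tagged like yours, anti-HA can miss the major, N-glycosylated form despite denaturation. That is unexplained, and only a suspicion for your constructs.

Order an anti-SNAP antiserum that recognises CLIP. Include parental cells, and add about 6 µM tunicamycin throughout a control induction, which should replace the mature band with a faster one. Sum mature and immature signals and normalise to loading. Use anti-HA only if it reproduces that pattern on identical lysates.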